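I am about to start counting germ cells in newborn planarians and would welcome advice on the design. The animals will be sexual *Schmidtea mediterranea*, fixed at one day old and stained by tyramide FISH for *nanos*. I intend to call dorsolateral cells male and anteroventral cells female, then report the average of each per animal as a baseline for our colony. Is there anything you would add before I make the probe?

Make a *piwi-1* probe too. It marks germ cells and neoblasts, yet it is undetectable in about three fifths of anteroventral *nanos* cells at this age. Those cells are probably not germline, and including them makes the female tally roughly 2.5 times the double-positive tally. Dorsolateral *nanos* cells do express *piwi-1*, so your male count is fine as planned.

Begin with several day-old animals stained for both transcripts. Take confocal stacks and make sure that neoblasts at the depth of the future ovaries show clear *piwi-1*, which guards against reading a failed stain as absence. Score the two channels separately, and then work out how many anteroventral *nanos* cells have both signals.

If a large share have only *nanos*, try the double positives as your female count and record the remainder as unidentified. Do not swap in *klf4l* or demand it as extra confirmation, since you would lose nearly half of the female double positives.

Build your baseline with three columns: male cells, female double-positive cells and anteroventral *nanos*-only cells.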